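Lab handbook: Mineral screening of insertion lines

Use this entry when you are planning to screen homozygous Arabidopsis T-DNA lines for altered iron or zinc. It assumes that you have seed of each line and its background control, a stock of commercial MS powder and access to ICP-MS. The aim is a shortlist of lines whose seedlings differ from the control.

1. Obtain the powder's full formulation and search it for any citrate, including the ferric salt. This step matters most. Standard MS has none, but one product is reported to supply 50 µM. Citrate lowers iron in 10-day seedlings and can uncover a mutant zinc deficit, so simply putting the control on the same powder does not remove its influence on your shortlist.

2. Keep the powder if citrate is absent, and go to step 5. If it is listed or the formulation is unavailable, do the comparison below. How widely mutants share this response is unknown, so test your own lines.

3. Make one batch of standard MS from individual salts, supplying iron as 27.8 mg/L FeSO₄·7H₂O with 37.3 mg/L Na₂EDTA·2H₂O. Divide it, add citrate to 0, 50 and 100 µM, and set each portion to pH 5.7. A single batch keeps the base recipe identical.

4. Sow every line and the control on all three media and on the premix, so that each has a matched comparison.

5. Harvest three replicates on day 10, with about 200 seedlings each, and three around day 13, with about 100 each. A deficit that is unclear early can emerge later even without citrate.

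6. Rinse four times in distilled water to remove adhering medium. Dry for three days at 75°C, weigh and run ICP-MS. Record concentrations and totals per plate separately, since totals also reflect growth.

7. Calculate line-to-control ratios at each age. If you ran the citrate series, test the genotype-by-citrate interaction. Ratios that hold on every medium let you keep the premix, while a difference confined to the premix calls for a search for another ingredient.

8. Retain lines that differ only with citrate or only at the later harvest, and enter them on the shortlist with those conditions.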